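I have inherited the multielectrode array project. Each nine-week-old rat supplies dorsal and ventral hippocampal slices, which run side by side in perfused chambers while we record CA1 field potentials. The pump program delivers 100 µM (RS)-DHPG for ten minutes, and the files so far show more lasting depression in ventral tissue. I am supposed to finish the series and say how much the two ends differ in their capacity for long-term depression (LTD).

The pump's single setting of 100 µM catches my eye, because it falls between the approximate ventral and dorsal EC50 values of 70 and 120 µM. I would be comparing somewhat over half of one maximum with somewhat under half of another. Extra electrodes cannot untangle that, since they all see the same bath.

I need the reservoirs to reach 1 mM, with a 3 mM condition for dorsal tissue. Other slices will get vehicle, 10, 30, 100 or 300 µM, with one exposure each and identical cutting throughout.

I will choose electrodes with clear fibre volleys and take LTD as the percentage fall in the gradient of EPSP slope against volley amplitude, 40 minutes after washout. Hill fits with free slopes will then let me test the regional maxima separately from the EC50 values.

The expected potencies are not firmly established, so my own top two concentrations must agree, with a tightly fitted plateau, before I write "capacity". I will also watch volley stability and check that mGlu1 plus mGlu5 antagonists prevent the high-dose depression.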